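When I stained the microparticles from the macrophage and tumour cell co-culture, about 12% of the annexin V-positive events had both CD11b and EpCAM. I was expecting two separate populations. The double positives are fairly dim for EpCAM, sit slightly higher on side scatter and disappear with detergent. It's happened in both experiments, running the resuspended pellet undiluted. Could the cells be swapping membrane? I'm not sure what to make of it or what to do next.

My best bet is coincidence, where separate macrophage and tumour particles cross the laser together and register as one event. That is common in undiluted pellets. Next likeliest are aggregates formed during pelleting. Both raise side scatter and both disappear with detergent, which only shows that the signal depends on membranes. Cells can swap membrane, but these results don't establish it yet.

Start by running five or six twofold dilutions of a stained sample on low flow, with fixed settings. Use filtered annexin binding buffer, since annexin falls off without calcium. If the double-positive percentage drops with dilution, you have coincidence. Work in the range where counts halve at each step and median fluorescence stays steady.

Alongside that, grow each cell type separately, mix their conditioned media, then pellet and stain as usual. Double positives that survive dilution in this control point to aggregation or nonspecific staining. Compare with unpelleted, cleared medium, and if that is cleaner, stain it directly or switch to size exclusion.

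The dim EpCAM also makes spillover or nonspecific binding worth checking. Stain co-culture particles with everything except EpCAM. If the signal persists, correct the compensation and gate. Then put the full panel on identically prepared macrophage-only and tumour-only particles, since antibodies can stick to particles lacking their target even when an isotype looks clean. If either shows the other's marker, add Fc block, titrate that antibody down and set your gate above the remaining signal. Spinning antibodies at about 17,000 × g for 10 minutes beforehand also reduces background.

If a population survives dilution, appears without pelleting and clearly exceeds the mixed-media and single-culture controls, membrane exchange becomes plausible, as does macrophages releasing material from engulfed tumour cells. I'd then check tumour cell death, look for EpCAM on the macrophages themselves, and use a transwell to test whether contact is needed. Dual immunogold electron microscopy would give the most convincing evidence that both markers sit on one vesicle.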